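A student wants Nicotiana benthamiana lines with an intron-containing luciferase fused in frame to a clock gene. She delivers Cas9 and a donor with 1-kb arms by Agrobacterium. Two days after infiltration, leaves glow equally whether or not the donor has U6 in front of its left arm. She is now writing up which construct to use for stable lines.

**What can she conclude from the equal signals?**

She can conclude only that U6 did not help in that position and orientation at this locus. The same promoter at the opposite end, reading back through the donor, can raise knock-in severalfold.

**Why not switch to a polymerase II promoter, or use none?**

Switching assumes that the whole insert must be transcribed. The aim is to open the donor duplex, which a short transcript may accomplish, and U6 can help even with a 2-kb insert. Using no promoter is risky because a hundred or so regenerated plants may then contain no knock-in.

**What should she do next?**

She should add a matched donor with U6 outside the right arm, antisense to the insert, and guide sites flanking the whole module. She should test all three with identical nuclease and guides in at least three independent experiments, divide day-two activity by the promoterless value, and advance the best. The mechanism is unproven and the evidence on placement is narrow, so her own comparison should settle the choice.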